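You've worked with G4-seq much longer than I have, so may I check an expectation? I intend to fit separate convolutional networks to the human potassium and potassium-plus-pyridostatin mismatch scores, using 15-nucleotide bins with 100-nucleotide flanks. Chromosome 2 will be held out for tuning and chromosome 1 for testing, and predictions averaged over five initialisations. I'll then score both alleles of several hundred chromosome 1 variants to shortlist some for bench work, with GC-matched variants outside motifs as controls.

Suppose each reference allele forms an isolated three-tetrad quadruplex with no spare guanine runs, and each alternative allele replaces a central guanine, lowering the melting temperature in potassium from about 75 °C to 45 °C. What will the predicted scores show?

The mismatch score rises when a folded quadruplex stalls the polymerase, so both networks should learn to reward four intact guanine runs. Replacing a central guanine disrupts the middle tetrad, and you have no spare run to rescue it. A 30 °C fall in melting temperature should mean much less stalling.

Could the networks have learned mostly sequencing quirks? Those would carry over to chromosome 1, so the holdout wouldn't expose them. But the score compares reads of the same template with and without quadruplex stabilisation, which makes folding the main signal. Your alleles also share 214 of 215 bases, so broad composition and context biases largely cancel. To miss this change, a network would have to ignore guanine runs, its most informative feature.

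I'd therefore expect clearly lower scores for the alternative allele in most pairs, with control differences clustered near zero. The pyridostatin model should agree in direction, though its alternative alleles may retain more signal because the ligand stabilises imperfect structures. Rank your shortlist by the potassium drop.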